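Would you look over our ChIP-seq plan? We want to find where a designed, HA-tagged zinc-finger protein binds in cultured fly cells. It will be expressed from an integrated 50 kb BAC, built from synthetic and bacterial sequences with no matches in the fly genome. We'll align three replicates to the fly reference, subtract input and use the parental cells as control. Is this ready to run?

A large transgene that the control lacks does make me pause. Subtracted scores increase with the amount of DNA, so a region present in extra copies can look bound. When a BAC carries a piece of the host's genome, its reads join those of the original locus, and questionable peaks can blanket that interval despite both controls, probably owing to the added dosage. Such an interval is excluded by default, with peaks readmitted only on evidence such as a motif.

All this requires a native locus for the construct's reads to land on, and yours has none. They will go unaligned and raise coverage nowhere in the fly reference, so there is no source interval to exclude. Run the plan as written, and analyse the peaks that pass your usual controls.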